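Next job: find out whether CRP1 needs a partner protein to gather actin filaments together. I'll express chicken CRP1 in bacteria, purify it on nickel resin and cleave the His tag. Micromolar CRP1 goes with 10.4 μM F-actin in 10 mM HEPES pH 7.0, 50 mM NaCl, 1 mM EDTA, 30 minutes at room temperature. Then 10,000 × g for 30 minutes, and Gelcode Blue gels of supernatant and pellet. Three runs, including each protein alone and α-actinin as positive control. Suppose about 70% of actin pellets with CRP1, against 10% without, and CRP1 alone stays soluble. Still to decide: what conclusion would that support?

Your spin is gentle enough to leave most single filaments in the supernatant while collecting bundles and networks. The 10% actin-only pellet sets the baseline, so reaching 70% means that much of the actin has joined larger assemblies. Trapped liquid could not plausibly explain that difference, and CRP1 and actin, at about 21 and 42 kDa, separate easily on the gel.

Following CRP1 from the bacteria, I would first ask what travels with it. Bacteria supply no α-actinin or other vertebrate partner, and removing the His tag eliminates a possible artificial source of stickiness. A contaminant from either protein preparation would need to be potent or fairly abundant to move several micromolar actin. With clean gels and little pelleting of actin alone, that is unlikely.

Next comes the buffer. CRP1's LIM domains hold zinc, and 1 mM EDTA could remove some during the incubation and spin, producing misfolded protein that drags actin down. However, buried, tightly coordinated zinc need not leave quickly, and CRP1 alone stays soluble in the same buffer, which argues against bulk precipitation. That control does not prove native folding, so an EDTA-free run is worthwhile if you want to attribute the activity to intact LIM domains. EDTA could also destabilise actin, but depolymerisation would move it into the supernatant, and your actin-only control shares the exposure.

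The result would support the conclusion that purified CRP1 is sufficient to cross-link or bundle actin filaments under these conditions, without a partner protein. You should see some CRP1 move into the pellet when actin is present. Sedimentation cannot distinguish parallel bundles from a cross-linked mesh, so use fluorescent phalloidin or electron microscopy if you want to name the structure. Partners could still regulate this activity in cells.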